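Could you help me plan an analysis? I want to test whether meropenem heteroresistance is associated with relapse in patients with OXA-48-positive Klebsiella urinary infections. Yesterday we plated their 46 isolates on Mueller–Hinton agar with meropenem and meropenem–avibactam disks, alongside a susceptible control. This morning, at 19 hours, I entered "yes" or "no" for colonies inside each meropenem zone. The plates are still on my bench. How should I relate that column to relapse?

First change each "no" to "undetermined". Colonies invisible overnight can appear by 40 hours, so your comparison group may contain positives.

Photograph the plates, return them to 37 °C now, and reread at 40 hours in total. The control zone must stay clear, which argues against drug decay alone; otherwise, repeat the run. Clear combination zones suggest enzyme-dependent growth.

Count same-species colonies at either reading as positive, and only zones still clear as screen-negative. Then tabulate against relapse. Late colonies are not proven heteroresistance, so confirm by population analysis profiling before claiming an association.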